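Passing an early test overstates success whenever harder steps remain. Human B cells with a truncated cytokine receptor can switch on a signalling protein within minutes, yet fail to display the expected surface protein the following day. Ranking donors on the first event flatters poor responders.

Likewise, lung slices chilled for weeks with iron chelators keep enough intact membranes to score well on a viability stain. Once warmed, they metabolise poorly, possibly for lack of iron. Each measurement stops short of the outcome that matters.

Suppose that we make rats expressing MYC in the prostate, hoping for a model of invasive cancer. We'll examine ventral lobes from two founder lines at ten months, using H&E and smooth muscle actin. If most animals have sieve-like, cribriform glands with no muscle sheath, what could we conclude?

Sheath loss would be our early signal, with invasion still untested. In MYC mice, cribriform lesions commonly lose their muscle while keeping basal cells and remaining pre-invasive. Rats may differ, but we would risk advertising a model of precursors as a model of carcinoma.

Report suspected invasion, then rescore with keratin 5 or p63 on adjacent sections, with benign glands as controls. Unequivocal invasion needs infiltration together with total basal cell loss, confirmed deeper in the block. Tally buds from cribriform borders separately, and don't dismiss mild-looking nuclei, because mouse microinvasion is less atypical than the intraepithelial neoplasia that comes first.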